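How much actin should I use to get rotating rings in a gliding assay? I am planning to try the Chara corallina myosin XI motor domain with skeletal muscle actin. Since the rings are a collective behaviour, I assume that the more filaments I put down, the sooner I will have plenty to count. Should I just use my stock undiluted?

Dilute it to 2.4 µM, aiming for about 15 filaments/µm². More actin helps when filaments are too sparse to interact, but heavy loading favours streams. At the suggested density, stable rings take about ten minutes. Triple it and you get fewer rings in twice the time, while five times the density gives only scattered rings after roughly half an hour.

Check your coverage by including a trace of labelled filaments and dividing their count by both the area and the labelled fraction. Count rings ten minutes after adding ATP, and use less actin if streams persist.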